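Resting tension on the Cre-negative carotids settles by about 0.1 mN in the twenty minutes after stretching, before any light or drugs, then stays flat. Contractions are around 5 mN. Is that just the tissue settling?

Yes, that is ordinary stress relaxation after stretching. A drop of 0.1 mN is only 2% of your contraction size, and it levels off before you start. Wait for the plateau as you are doing, and measure each response from the baseline just before it.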